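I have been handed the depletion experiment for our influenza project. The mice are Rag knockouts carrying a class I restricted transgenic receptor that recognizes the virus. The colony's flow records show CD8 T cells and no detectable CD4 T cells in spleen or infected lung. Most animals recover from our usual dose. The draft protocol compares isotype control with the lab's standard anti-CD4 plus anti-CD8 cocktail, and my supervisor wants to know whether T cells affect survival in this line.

My first thought is whether the cocktail could hide anything. That can happen when an animal has both subsets, since removing one may leave the other to cause damage, while removing both looks harmless. The evidence comes from one immunodeficient model, and others behave differently. In a line with both subsets, I would check by including each single depletion from the start.

These mice have only CD8 T cells, though. There is no CD4 population to restrain them or to be left behind when they go. An anti-CD4 group would remove no T cells, and an anti-CD8 group would remove the same ones as the cocktail. Extra groups would spend animals on a comparison I already have.

I will keep the two groups, randomize the mice, and calculate numbers from the smallest survival change we care about. I will confirm depletion in the lungs of a few reserved animals and keep dosing through recovery. Then I will run one log-rank test and report it alongside daily weights and lung virus at three weeks.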